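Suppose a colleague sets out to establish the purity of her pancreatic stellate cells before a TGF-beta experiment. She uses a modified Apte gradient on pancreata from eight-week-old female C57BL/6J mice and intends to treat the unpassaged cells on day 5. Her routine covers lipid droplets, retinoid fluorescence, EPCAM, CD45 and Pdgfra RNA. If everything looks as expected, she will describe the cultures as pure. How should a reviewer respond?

The reviewer should ask her to treat the cultures as mixed. Preparations made this way contain mesothelial cells alongside the fibroblasts. Their share can reach roughly a third, although that estimate rests on limited sequencing and staining suggests less.

Her routine cannot reveal them. Mesothelium, which covers the pancreas, generally lacks EPCAM and CD45. It expresses Pdgfra RNA, and adding Fabp4 or Pdpn would not help because those are shared too. Droplets and retinoid fluorescence, read without a mesothelial marker, do not establish that mesothelium is absent.

The most important revision is to count mesothelial cells directly on the treatment day.

1. Seed 5.0 × 10^5 cells per 35 mm dish in DMEM/F12 with 10% FCS and 1% antibiotics, and put an aliquot on chamber slides. Replace the medium on days 2 and 4.
2. On day 5, fix the slides for 15 minutes in 4% paraformaldehyde, then permeabilize for 5 minutes in 0.4% Triton X-100.
3. Incubate overnight at 4°C with antibodies to GPM6A for mesothelium and SCA1 for fibroblasts. Follow with secondaries for 2 hours at room temperature, and run a mesothelial positive control alongside.
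4. Express each population as a fraction of all nuclei.
5. In any single-cell RNA data, distinguish the Msln and Upk1b population from the Sca1 and Dpt population.

Mesothelial cells may band at a similar density to stellate cells, or a few may be carried over and multiply. A day-5 count covers both possibilities.

To attribute the TGF-beta response to stellate cells, she should also select against mesothelium. She should ice fresh isolates for 5 minutes, stain with anti-SCA1-PE and anti-F4/80-PECy5, and collect cells that are retinoid-positive in the indo-1 violet channel, F4/80-negative and SCA1-positive. Since sorting may activate them, she should plate treated and vehicle wells from the same sort and replace the word "pure" with her day-5 percentages.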